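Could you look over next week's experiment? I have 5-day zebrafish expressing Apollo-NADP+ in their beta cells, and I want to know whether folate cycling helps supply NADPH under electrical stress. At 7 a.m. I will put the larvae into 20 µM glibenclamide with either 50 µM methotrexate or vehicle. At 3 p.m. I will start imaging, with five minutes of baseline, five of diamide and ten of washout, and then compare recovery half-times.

Keep the eight hours of glibenclamide, but add methotrexate at 2 p.m., staggering fish so each gets only the final hour. Stress appears to enlarge the NADP+ pool, which folate cycling helps reduce. All-day methotrexate erases the effect, possibly by inhibiting NAD kinase so that the extra NADP+ never forms. That explanation is inferred, and checking it requires pool measurements. Keep your original schedule as a comparison arm.

Also calculate each fish's anisotropy at 20 minutes minus that at five. Expect late methotrexate to lower this plateau without detectably changing the half-time.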